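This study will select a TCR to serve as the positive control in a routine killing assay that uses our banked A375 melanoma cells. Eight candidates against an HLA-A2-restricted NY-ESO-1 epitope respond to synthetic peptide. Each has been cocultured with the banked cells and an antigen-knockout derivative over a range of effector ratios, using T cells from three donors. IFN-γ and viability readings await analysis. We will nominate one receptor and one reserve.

Candidates will be judged directly on their response to the banked A375 cells, and nonresponders will be excluded.

We considered whether exclusion requires additional targets. It would if A375 were standing in for other cells, such as patients' tumors. A single line with limited antigen or inefficient presentation can hide receptors that work elsewhere, which calls for varying expression level and cell background. Here, the screening cells are the very cells on which the control must perform. Activity on another line could not qualify a receptor, so none will be added.

Effector ratios will be expressed as TCR-positive cells per target. Percent killing will be calculated as 100 × (1 − viability with transduced cells ÷ viability with matched untransduced cells). Receptors that react to the knockout will be removed. The rest will be ranked by killing across the titration within each donor, with IFN-γ as supporting evidence, and the two most consistently potent will be nominated.

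Excluded nonresponders will be recorded as unsuitable for this assay, with no claim about their recognition of other cells.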